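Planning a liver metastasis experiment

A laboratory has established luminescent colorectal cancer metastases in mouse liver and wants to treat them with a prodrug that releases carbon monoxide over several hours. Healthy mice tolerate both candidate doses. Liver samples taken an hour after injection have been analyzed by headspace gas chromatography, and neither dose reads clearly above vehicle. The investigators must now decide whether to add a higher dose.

These readings do not justify escalation. The assay measures total CO, including a large endogenous pool, so an effective dose may leave the result apparently unchanged. Sensitivity can be estimated from n = 16×(SD/difference)². If the added CO is half the standard deviation, detection takes about 64 mice per group.

Dose selection therefore rests on biological response and tolerability.

1. Assign about six tumor-bearing mice to each dose and to each matched CO-depleted control. Compare any alternative schedules concurrently at equal weekly totals.
2. Specify the smallest useful slowing of growth before treatment begins.
3. Treat for two to four weeks and image weekly.
4. Fit log(signal) = a + b×day + c×treatment + d×day×treatment by generalized estimating equations, clustering by mouse. The coefficient d is the change in growth rate relative to control.
5. Advance the lowest tolerated dose that achieves the specified slowing with a 95% confidence interval for d below zero, and check it against liver histology.

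Evidence on tissue CO after prodrug dosing is limited. Other compounds or sampling times may show a rise, but that rise must be shown to track response before it guides selection.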